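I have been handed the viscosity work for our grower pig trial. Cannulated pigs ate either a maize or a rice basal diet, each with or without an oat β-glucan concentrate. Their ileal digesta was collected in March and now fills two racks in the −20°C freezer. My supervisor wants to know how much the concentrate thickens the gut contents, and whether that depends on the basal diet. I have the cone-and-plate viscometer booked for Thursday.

Digesta that has been frozen and thawed can show almost none of its β-glucan viscosity. The polymer probably aggregates in the freezer and fails to redissolve on gentle thawing. My instinct to keep everything on ice could therefore give me four identical means and a false negative. I need a reading after heating as well as one before.

Here is my plan for Thursday.

1. I will thaw and mix each sample and put some aside whole.
2. I will spin the rest at 12,000 × g for 10 minutes and divide the supernatant between two tubes.
3. One tube stays unheated. The other gets sealed, held at 80°C for 10 minutes, mixed and cooled. The unsupplemented samples get this too, since heat alone can roughly double their viscosity.
4. I will read both tubes at 20°C and 129 s⁻¹. My cone must cope with a possible rise of a hundredfold or more.
5. I will report both readings and calculate heated supplemented minus heated control, separately for maize and rice. Given the likely spread, I will run the statistics on log values.

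Before that, I need a pilot, because spinning first might send aggregates into the pellet. I will compare heating before and after centrifugation, then stick to one order, remembering that heating whole digesta may extract polymer that never dissolved in the pig. I will also add lichenase to a heated, cooled aliquot. A drop toward control values would point to β-glucan rather than starch or protein.

The evidence for heating is limited, and the mechanism is unproven. If we collect again, I can read a few samples fresh, freeze them, and divide their later heated and unheated readings by the fresh ones to estimate recovery. For now, I will call my result recoverable thickening capacity of the supernatant, which may differ from viscosity inside the pig.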